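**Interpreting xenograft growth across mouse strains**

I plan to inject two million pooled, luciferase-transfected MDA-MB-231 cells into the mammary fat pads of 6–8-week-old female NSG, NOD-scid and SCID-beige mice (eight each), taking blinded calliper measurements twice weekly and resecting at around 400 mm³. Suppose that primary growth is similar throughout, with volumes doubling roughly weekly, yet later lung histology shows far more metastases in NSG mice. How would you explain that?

All three strains lack functional T and B cells, but their innate immunity differs. NSG mice lack the common cytokine receptor gamma chain, so IL-15 signalling fails and functional NK cells are essentially absent. NOD-scid mice retain reduced NK activity, while SCID-beige mice have NK cells with impaired granule-mediated killing. Residual defences can do little against two million cells in a fat pad, yet eliminate many solitary cells arriving in the lung.

Luciferase could burden the cells or act as an antigen, but every strain receives the same pool and none can mount an effective adaptive response. Any burden should be shared, and the primaries grow alike. Unequal time for seeding is also unlikely, since similar growth and resection size imply similar exposure. Provided lungs are collected at the same interval after surgery, a few days' variation would not explain a large excess.

The likeliest explanation is that NSG mice really are more permissive to survival and lung colonisation by disseminated cells, chiefly because they lack NK cells. Similar primary growth is entirely consistent with that. The strains also differ in other cytokine signalling and, for SCID-beige, genetic background, so confirming the mechanism would take NK depletion in NOD-scid mice, which should increase their metastases.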